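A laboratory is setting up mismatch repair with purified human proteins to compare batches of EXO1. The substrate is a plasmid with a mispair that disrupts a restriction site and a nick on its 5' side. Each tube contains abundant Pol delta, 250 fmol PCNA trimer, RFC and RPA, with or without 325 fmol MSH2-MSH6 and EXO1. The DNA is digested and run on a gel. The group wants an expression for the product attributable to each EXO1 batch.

Start from the two ways the site can be restored. A nuclease can remove the mispaired stretch for resynthesis, or Pol delta can displace the nicked strand and copy past the mispair. The second route leaves a flap, which slows one restriction fragment while the other runs normally.

Write the yield as Y = D + N, where D comes from displacement alone and N requires nuclease. The core mix of Pol delta, PCNA, RFC and RPA gives Y(core) = D. Subtracting this from the complete reaction assumes that D stays constant.

With budding yeast proteins, it does not. Msh2-Msh6 suppresses displacement through its PCNA interaction, without needing to bind the mispair. Thus Y(MSH) = sD, where s is the surviving fraction, which approaches zero at a slight molar excess over PCNA. Adding nuclease then restores yield, so the appropriate comparison is:

Nuclease-dependent gain = Y(MSH + EXO1) − Y(MSH).

Subtracting the core instead understates this gain by (1 − s)D and can even give a negative answer. Suppression is not established for human proteins, so measure it as follows.

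1. Calculate R = moles of MSH2-MSH6 / moles of PCNA trimer. Here R is 1.3, where yeast proteins would give almost no product without nuclease. Titrate around it.
2. Run the core alone, with MSH2-MSH6, with EXO1, and with both. If the yeast behavior holds, yield will fall with MSH2-MSH6 and recover with both.
3. Record total cut DNA and mature product, with both fragments at their expected sizes, separately.
4. Test a blank MSH2-MSH6 lane by raising PCNA or lowering MSH2-MSH6. Returning product supports suppression.
5. Calculate the gain for each batch. Before calling it mismatch-directed, compare a complete reaction containing a mispair-binding mutant, since neither suppression nor normal mobility proves recognition.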